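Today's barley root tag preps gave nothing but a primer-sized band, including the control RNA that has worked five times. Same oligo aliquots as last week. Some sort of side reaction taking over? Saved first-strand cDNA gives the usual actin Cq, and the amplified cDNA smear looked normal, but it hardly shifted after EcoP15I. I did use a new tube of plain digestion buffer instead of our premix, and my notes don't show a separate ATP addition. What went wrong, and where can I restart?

The EcoP15I digest almost certainly lacked ATP. The enzyme needs it to cut, and your premix presumably supplied it. Your cDNA checks were normal, so the failure starts at digestion, and the small band is probably just dimer amplifying because there were no tags to compete with it.

Restart from the amplified cDNA. If you used it all, bead-purify any unligated digest and cut it again, or reamplify from your saved first-strand cDNA.

1. Split some amplified control cDNA into four tubes: plain buffer, plain buffer with fresh ATP, the old premix, and a no-enzyme control. Use your usual ATP concentration, typically 1 mM, and check the premix recipe for other additives, such as sinefungin.
2. Digest at 37°C for your usual time, clean up, and run a gel. If adding ATP restores the shift, you have your answer.
3. Digest the barley samples under the working condition, confirm the shift, and continue with ligation and your normal PCR cycle number.

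If only the premix works, the new buffer is wrong or missing another component, so use the premix. If nothing cuts, try fresh EcoP15I. There's no reason to replace the oligos or extract more RNA.

Keep ATP in single-use frozen aliquots, and give it its own line on the reaction sheet.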